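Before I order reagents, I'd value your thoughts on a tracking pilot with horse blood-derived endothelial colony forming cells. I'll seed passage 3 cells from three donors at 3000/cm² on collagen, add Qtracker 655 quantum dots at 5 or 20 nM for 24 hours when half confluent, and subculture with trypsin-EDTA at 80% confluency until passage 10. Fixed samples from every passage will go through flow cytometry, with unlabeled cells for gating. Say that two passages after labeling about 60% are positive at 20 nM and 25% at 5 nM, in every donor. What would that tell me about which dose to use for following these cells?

Let's ask what separates our two cultures besides the starting load of dots. Dots are diluted by division, so if 20 nM slowed growth, those cells could stay positive simply by dividing less. But we're comparing at matched passage, and we split at a fixed confluency. If we reseed at the same density, slower cells take more days to complete roughly the same number of doublings, so that error largely cancels. To explain 60% versus 25%, the high-dose cells would probably need to fall a doubling or more behind, for example by becoming much larger. That is unlikely with coated dots at these ordinary labeling concentrations, and our passage counts and dates would show it.

Then we have the gate. Autofluorescence can rise as cells age, but unlabeled cells from the same donor and passage, fixed alike, account for that. Any leftover drift affects both doses and wouldn't reverse their order.

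So we'd choose 20 nM, because it keeps more cells detectable after two passages in every donor. We've already lost sight of about 40% by then, so a negative cell could still descend from a labeled one. We should expect useful tracking for the first couple of passages and little signal by passage 10.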